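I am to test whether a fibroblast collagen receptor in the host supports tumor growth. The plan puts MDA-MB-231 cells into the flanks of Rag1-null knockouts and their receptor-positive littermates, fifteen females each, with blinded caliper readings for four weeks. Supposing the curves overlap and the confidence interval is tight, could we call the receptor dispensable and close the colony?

That would be a verdict on the whole mouse drawn from one patch of it. Tissues offer a graft different kinds of support, so a host factor can count in one and leave no trace in another. Precision doesn't help with that. Our patch is the space under the skin, and if the receptor matters in mammary stroma, we'd underestimate it and discard a useful colony.

With these cells, site can decide whether a host effect shows. Losing host integrin α11 slows fat pad tumors with no detectable flank effect, though the flank evidence is thin. Strain differences can do the reverse. I can't tell which pattern our receptor would follow.

So I could write only "no detectable effect on flank tumor size at this dose and time". Before closing anything, I'll randomize each genotype to flank or fourth fat pad, give 2.5 million cells in 100 µL PBS, and test the genotype-by-site interaction around day 21.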